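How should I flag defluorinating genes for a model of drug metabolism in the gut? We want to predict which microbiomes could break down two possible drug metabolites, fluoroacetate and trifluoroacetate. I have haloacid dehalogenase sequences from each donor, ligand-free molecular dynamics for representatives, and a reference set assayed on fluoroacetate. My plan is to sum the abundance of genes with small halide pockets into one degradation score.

Replace the pocket rule with a ranking checked against your assayed references, and treat the two metabolites separately. Pocket size in ligand-free dynamics doesn't tell defluorinators from nondefluorinators, so your sum risks counting the wrong genes and missing real ones. Clade membership doesn't separate them either.

Try a random forest on the aligned references, keeping every position. In at least one gut enzyme pair, residues away from the active site, including the tail, help determine whether fluoride is released. Leave out whole sequence clusters, group mutants with their parents, and see whether the forest does better than simply consulting the nearest assayed homolog. Follow up by testing a dozen or so varied high and low scorers with positive and negative controls.

Should the forest come out ahead and enrich for hits, start with it for flagging genes. Otherwise use the nearest-homolog ranking if it holds up, or assay a broader spread of sequences first.

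Cleaving fluoroacetate doesn't imply cleaving trifluoroacetate. Restrict your score to fluoroacetate potential, and leave trifluoroacetate out until you have direct assays and have repeated the validation for it.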